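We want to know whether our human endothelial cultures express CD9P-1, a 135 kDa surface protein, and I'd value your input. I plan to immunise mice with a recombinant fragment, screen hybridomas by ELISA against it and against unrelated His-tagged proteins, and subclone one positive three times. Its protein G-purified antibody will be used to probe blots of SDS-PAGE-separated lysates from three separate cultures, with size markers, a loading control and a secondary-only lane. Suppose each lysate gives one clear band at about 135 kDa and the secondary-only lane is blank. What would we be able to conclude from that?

If this result turned out to be wrong, where would I look? The ELISA shows that the antibody recognises the fragment rather than its tag, and the blank lane clears the secondary. Neither tells me which cellular protein the primary binds, so it could be detecting something else of about 135 kDa.

How likely is that? Monoclonals do cross-react, but an accidental target could run anywhere on the gel. Here it would have to fall at the predicted size, be the only visible band, and appear while CD9P-1 itself contributed nothing. That takes a considerable coincidence, particularly as CD9P-1 is widely expressed and a plausible endothelial protein. A related immunoglobulin-family protein would be the best candidate, and I can check that cheaply by comparing the fragment's sequence with its relatives. Without a close match, I consider this a small risk.

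I would therefore take the band as good evidence that all three cultures express CD9P-1. Loss of the band after knockdown would formally confirm its identity and be useful validation for a new antibody, but I would expect it to agree. Since these are lysates, I would claim expression without yet claiming surface localisation.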